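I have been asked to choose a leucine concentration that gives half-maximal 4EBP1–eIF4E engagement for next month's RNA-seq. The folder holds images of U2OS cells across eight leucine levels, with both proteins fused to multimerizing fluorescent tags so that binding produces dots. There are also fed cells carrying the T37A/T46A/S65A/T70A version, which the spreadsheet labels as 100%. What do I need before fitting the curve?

I need a trustworthy ceiling first. In this reporter, the four-alanine mutant can still gain puncta when mTORC1 is inhibited, so its fed value would understate the maximum and I would choose too mild a starvation. I'll change every 4EBP1 serine and threonine to alanine instead. Since labs disagree about the residual response, I'll test both mutants and wild type with vehicle or 50 nM Torin1 for 12 hours at matched fluorescence. Only a construct that scores equally high in both conditions gets to define 100%. Then I'll fit.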